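"The enzyme must be redundant," says a hasty reader, when silencing NSD1 changes nothing in HepG2 liver cancer cells. But this line has almost no NSD1 messenger RNA, so there was probably little to silence.

Likewise, poor attachment of foreign sugars to a protein in E. coli K-12 suggests a weak foreign pathway, when the host's leftover surface-sugar genes can be responsible. Both readings overlook what the host brought along.

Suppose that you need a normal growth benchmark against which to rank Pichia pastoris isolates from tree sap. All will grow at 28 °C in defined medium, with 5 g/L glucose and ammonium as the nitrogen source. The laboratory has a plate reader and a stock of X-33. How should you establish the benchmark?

A familiar stock is again about to define normality, so any inherited peculiarity will enter every comparison.

| Stock | Peculiarity | Misreading |
|---|---|---|
| HepG2 | Scarce NSD1 RNA | The enzyme is redundant |
| K-12 | Residual genes | The pathway is weak |
| X-33 | Slow growth without histidine | Ordinary isolates are fast |

The last row has to be learned, since analogy cannot supply it. Despite its wild-type label, X-33 has a faulty His4 (C557G), plus over 70 other mutations from its parent GS115.

Make the unmutagenized Y-11430 (CBS7435) your benchmark. If X-33 stays in the panel, add 40 mg/L histidine to every strain's preculture and culture, so that the media match, and confirm that 80 mg/L makes X-33 no faster.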